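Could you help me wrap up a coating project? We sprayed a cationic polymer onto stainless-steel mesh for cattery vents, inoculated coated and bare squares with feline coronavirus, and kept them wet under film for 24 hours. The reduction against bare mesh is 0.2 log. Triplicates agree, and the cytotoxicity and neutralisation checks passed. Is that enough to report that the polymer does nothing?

Each titre reflects natural decay plus whatever the surface does. Bare steel mesh can remove several logs of some coronaviruses in a wet day, so an active coating may merely tie with it.

Repeat with three empty sterile plastic dishes, matching inoculum, film, time and recovery. Using mean log titres, time zero minus plastic gives decay, and plastic minus bare gives the steel's activity. If that is large, dry 75 µL on each surface in a safety cabinet for about three hours, then titrate. Credit bare minus coated to the polymer only if bare now stays near plastic.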